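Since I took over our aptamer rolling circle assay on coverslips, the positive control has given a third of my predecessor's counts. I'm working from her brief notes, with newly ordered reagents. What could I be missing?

My best bet is that one of the new reagents differs from hers, or that a step she did by habit never reached the notes. I would check these in order.

1. The aptamer may be folding poorly. Compare the binding buffer with the original paper, especially magnesium and potassium, and keep those salts in the washes. A common routine is 95 °C for 5 minutes, cooling on ice, then 15 minutes at room temperature with magnesium added.

2. Ligation may be incomplete. Compare her oligo order sheets with yours for the padlock's 5′ phosphate, purification, spacers and attachment groups. Use fresh ligase buffer, since ATP and DTT deteriorate.

3. The coverslips may capture less. Match her glass, cleaning and coating, and use fresh silane or NHS reagents, which spoil with moisture.

4. The new control target may be less active. Match the supplier, construct and tag, and dilute it freshly in low-binding tubes with carrier protein.

5. Amplification may be weaker. Check the phi29 stock concentration, whether she added BSA, DTT or PEG, and whether the wells are drying. On streptavidin-coated glass, products made without PEG can spread into faint, irregular shapes that get missed. If yours look like that, try 15% PEG 4000 during amplification to keep them bright and round.

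First, run her old images through your analysis and compare acquisition settings. If you reproduce her counts, look at spot brightness and shape. Dimmer spots suggest amplification, detection probe or imaging, while fewer but equally bright spots suggest binding, ligation or the surface.

Then run one experiment in duplicate with your current protocol, freshly refolded aptamer, fresh ligation reagents and a no-target blank. Alongside, attach a primer directly to the surface and compare premade circle with padlock ligated in place. If both are poor, suspect the surface or amplification. If only the padlock is poor, it is ligation, and if both are good, concentrate on the aptamer and target.

If that is inconclusive, swap in any of her leftover reagents one at a time. Send her your protocol written out in full, too, because people spot a missing step more easily than they recall one.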